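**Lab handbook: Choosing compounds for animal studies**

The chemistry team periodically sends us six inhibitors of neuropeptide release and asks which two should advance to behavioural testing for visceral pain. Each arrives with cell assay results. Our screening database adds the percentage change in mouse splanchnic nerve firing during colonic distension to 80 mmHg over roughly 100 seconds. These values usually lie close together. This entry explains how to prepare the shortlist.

1. **Do not rank on the database values.** Substance P contributes nothing detectable to those short distensions, so the ranking could reward noise or unrelated effects on excitability.
2. **Retest at 1 mL/h with atropine and nifedipine, each at 10 µM.** These drugs suppress contractions while sparing the peptide contribution.
3. **Obtain two stable 0-40 mmHg references before dosing.** Gentle filling should limit premature release.
4. **Under continuous treatment, fill once to 120 mmHg over about 10 minutes.** Roughly a third of this response depends on substance P signalling, giving candidates something to inhibit.
5. **Include separate vehicle and 10 µM aprepitant preparations.** The method has little validation, so reject no candidate unless this NK1 antagonist reduces firing.
6. **Divide firing above rest by the second reference's peak increase, and multiply by 100.** This makes preparations comparable.
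7. **Shortlist by the reduction in curve area relative to vehicle.** Favour compounds that spare brief ramps and compliance, since that pattern fits the intended mechanism. Behavioural testing remains necessary because 120 mmHg is beyond physiological pressure.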